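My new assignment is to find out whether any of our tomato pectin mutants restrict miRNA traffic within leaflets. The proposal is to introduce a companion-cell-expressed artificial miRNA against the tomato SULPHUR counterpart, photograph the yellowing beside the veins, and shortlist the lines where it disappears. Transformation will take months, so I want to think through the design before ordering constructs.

The customary approach treats surviving vein halos as evidence of normal movement, and that can discard the very mutants I want. In Arabidopsis Col-0 leaves, *pmr5* and *pmr6* retain clear, somewhat reduced SUC2 halos while dye movement falls by around half or more. Whether tomato behaves likewise is an open question, but an epidermal source is my best starting point.

First, I'll drive the miRNA from ATML1 and verify that expression is confined to the epidermis in tomato. I want a single-locus line with broad blade bleaching and miRNA abundance comparable to a working vein reporter's.

Second, I'll cross that one insertion into each mutant, so that insertion site can't explain differences. I'll look for partial regreening, scoring chlorotic area over total leaflet area blind in about ten plants per genotype, alongside the reporter parent.

Third, I'll check the readout independently, since this is a new species. I'll measure carboxyfluorescein movement from the upper to the lower surface of matched leaflets. If dye transfer drops while bleaching remains strong, I won't let colour clear that line.

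Fourth, I'll measure the miRNA separately in mesophyll and epidermis. Low total abundance would tempt me to blame production, but a plant can have less miRNA and also move it badly. A mesophyll/epidermis ratio below the parent's would support a transport defect. Hemizygous reporter plants will show me what a smaller supply alone does.

Finally, I'll test whether silencing inside cells still works. I want normal AGO1 loading, ideally with target mRNA unchanged in the epidermis and raised in whole leaflets. For the strongest candidate, I can pull down mesophyll-expressed P19 and normalise the captured miRNA to miR159 to confirm that less arrives.

I'll order the ATML1 construct and get the dye assay running while the transformants regenerate.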